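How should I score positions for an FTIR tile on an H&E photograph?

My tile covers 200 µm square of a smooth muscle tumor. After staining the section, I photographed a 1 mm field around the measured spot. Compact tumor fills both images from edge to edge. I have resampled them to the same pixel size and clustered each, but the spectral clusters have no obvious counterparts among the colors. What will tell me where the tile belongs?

Use ordinary mutual information (MI) and take the highest-scoring position. It measures how well one set of labels predicts the other, so you do not need to pair the clusters yourself.

At each offset that keeps the tile inside the photograph, count how often spectral label i meets color label j. Divide by the number of tile pixels to get p(i,j), and sum the rows and columns to get p(i) and p(j). Then compute MI = Σ p(i,j)·log[p(i,j)/(p(i)p(j))], skipping empty cells. Repeat over angles if the slide may have turned.

MI does run into trouble in whole-slide searches, where tissue clusters lying on glass count as agreement and draw the match toward partly empty windows. That calls for restricted mutual information, which penalizes tissue–background pairings. Your images are both filled with tumor, however, so no candidate position contains such a pairing, and the penalty would be zero everywhere.

Finish by overlaying the muscle bundles and checking that the peak stays put when you change the cluster counts.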